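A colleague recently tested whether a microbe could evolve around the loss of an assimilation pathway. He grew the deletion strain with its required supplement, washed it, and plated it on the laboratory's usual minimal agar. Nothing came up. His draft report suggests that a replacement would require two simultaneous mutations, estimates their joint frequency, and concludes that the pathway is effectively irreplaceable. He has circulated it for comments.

Repeat the selection with the pathway's substrate raised well above the standard amount before drawing this conclusion. Use several levels, ending at the highest that the wild type tolerates, and retain the original agar for comparison. Apply about 10⁷ washed cells to each plate, watch for eight days or more, and pick colonies whenever they emerge.

The usual recipe was designed for cells with an efficient pathway. An enzyme pressed into a new role may carry useful flux only with severalfold more substrate, so the first attempt cannot distinguish missing mutants from mutants unable to grow.

The frequency estimate does not settle the matter either. With abundant substrate, one mutation may suffice, and a second may merely improve growth. The parent might also divide a little and acquire mutations on the plate, though this explanation has not been demonstrated separately.

Higher concentrations may still fail because of toxicity, a different bottleneck, or the absence of any capable enzyme. In that event, the report should list the levels examined and confine its claim to them.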